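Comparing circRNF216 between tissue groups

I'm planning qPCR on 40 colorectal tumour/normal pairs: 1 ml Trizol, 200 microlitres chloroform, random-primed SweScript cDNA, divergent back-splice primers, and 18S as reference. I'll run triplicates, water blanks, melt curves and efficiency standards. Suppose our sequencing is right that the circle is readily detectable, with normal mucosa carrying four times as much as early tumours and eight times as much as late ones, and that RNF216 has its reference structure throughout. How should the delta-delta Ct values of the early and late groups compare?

The late group should have a delta-delta Ct about one cycle higher than the early group. Calculate delta Ct as the circle's Ct minus the 18S Ct, then subtract each patient's normal value from their tumour value. With efficiencies near 100% and stable 18S, each halving adds one cycle, so a fourfold reduction gives +2 and an eightfold reduction gives +3.

Could genomic DNA carried over from the Trizol extraction add signal and compress that difference? It would have to yield a product in amounts approaching those from the circle's cDNA. On an RNF216 locus with its reference structure, divergent primers point away from each other and cannot amplify exponentially. A tandem duplication or similar rearrangement could bring them face to face, but your premise excludes that. Mispriming on trace DNA is inefficient, would contribute little beside a readily detectable target, and would usually show as a different melt peak. DNA carry-over therefore should not change the comparison.

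The straightforward expectation holds. Early tumours should average about +2, corresponding to a relative expression of 0.25, and late tumours about +3, corresponding to 0.125. Individual pairs will scatter around those values, but the higher delta-delta Ct in the late group means that those tumours carry about half as much circRNF216 as the early ones.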